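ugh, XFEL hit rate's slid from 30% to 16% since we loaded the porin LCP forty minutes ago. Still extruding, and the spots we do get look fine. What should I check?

Check the stream's alignment first. With good spots and continued extrusion, it has most likely drifted partly out of the beam. Scan sideways in 5 to 10 µm steps and settle where the lipid ring is strongest, which only takes a couple of minutes.

If that doesn't restore the hits, compare the video and ring intensity with the start of the run.

- If the ring flickers or stays weak, the stream is probably wandering or thinning. Adjust the sheath gas, clear any buildup on the tip, and probe a little closer to the nozzle. Rising pressure suggests a partial clog, so swap the nozzle if it keeps climbing.
- If you loaded it cold and the stream has narrowed, it may just have warmed up. Cold, stiff LCP can run wider and form lumps under the pulses, putting more crystals in the beam. Check the injector temperature, and try recooling only if your lipid stays cubic (monoolein can crystallise below about 17 °C).
- If the ring is unchanged, you've probably reached a crystal-poor stretch of an unevenly mixed load. Give the next one more gentle passes through the coupler, and inspect both ends and the middle under the microscope.
- If rejected frames show clear spots, the hit finder is missing them. Take a fresh detector dark and check the thresholds.
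- If everything is dimmer despite a centred, steady stream, ask the operator to check pulse energy, attenuation and focus.

If five minutes of checking finds nothing, keep collecting while someone prepares the next reservoir, since 16% is still useful. Swap early only if the remaining run would take more than about twice the changeover time.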